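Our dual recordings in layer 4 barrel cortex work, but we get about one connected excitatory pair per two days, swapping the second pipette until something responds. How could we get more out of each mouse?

The biggest gain is probably to screen presynaptic candidates without going whole-cell on each. Hold one postsynaptic cell, then stimulate neighbours in loose-seal mode with a reusable pipette, averaging 10 to 20 trials each. Confirm that you evoke a spike, and repatch any hit with a fresh pipette. Use a sodium-based solution in the search pipette to avoid depolarising the tissue.

Also count the directions you test. Nearby excitatory cells within a barrel connect roughly 20 to 30% of the time in good juvenile slices, so a rate well below 10% suggests cut axons or missed responses.

- Choose cells within about 50 µm of each other, inside the same clearly visible barrel, since their axons largely respect its borders.
- Work at least 50 µm deep in 350 to 400 µm slices, at an angle that keeps vertical dendrites in the plane.
- Test both directions whenever both cells are whole-cell, averaging 20 to 30 sweeps of paired spikes. Use about 2 mM calcium and 1 mM magnesium.
- Replace the held cell after about ten misses, as it may be poorly connected.

If your hit rate is normal and throughput is the limit, add manipulators. Three cells give six testable directions and four give twelve. For older mice, NMDG protective recovery can also give you more healthy cells per slice.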